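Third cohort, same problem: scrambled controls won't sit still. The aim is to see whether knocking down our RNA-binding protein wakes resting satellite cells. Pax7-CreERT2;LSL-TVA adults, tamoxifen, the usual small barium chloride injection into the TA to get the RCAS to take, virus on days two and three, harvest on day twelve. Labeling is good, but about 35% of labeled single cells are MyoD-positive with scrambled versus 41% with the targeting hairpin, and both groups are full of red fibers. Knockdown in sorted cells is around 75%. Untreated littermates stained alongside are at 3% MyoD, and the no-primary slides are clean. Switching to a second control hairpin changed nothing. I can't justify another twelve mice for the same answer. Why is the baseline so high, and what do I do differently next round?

The barium chloride is almost certainly raising your baseline. Even a small injection activates satellite cells, and virus on days two and three labels their proliferating progeny. By day twelve many have fused, giving red fibers, and the rest haven't all returned to rest. Your 3% in untreated mice, clean staining controls and second control hairpin all fit. So 35% versus 41% describes regeneration and leaves your question untested.

Next round, leave out the injury and give the virus by tail vein. RCAS favors dividing cells, but repeated intravenous doses can label enough satellite cells to score in untouched muscle. This doesn't work in every setup, so check it before committing a cohort.

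Pilot with concentrated scrambled virus in four mice, starting a week after tamoxifen, plus a TVA-negative littermate for background. I'd start with 100 microliters at 10^8 infectious units per ml or better on three consecutive days. Supply EdU throughout to see whether labeling favors dividing cells. Harvest one mouse 72 hours after the last dose, when fibers should still be unlabeled, and the rest at three weeks.

You want labeled, sublaminar Pax7 cells that are EdU-negative, with MyoD near your 3% and few red fibers. If MyoD is still high, clean up the prep or lower the dose. Labeling may be lower, so measure the fraction of Pax7 cells that are red, collect several muscles and count more sections. Once the baseline is quiet, run the comparison, scoring MyoD in labeled single cells and red fibers per red single cell, which captures cells that have already fused. Both should rise if knockdown wakes them. Recheck knockdown, since the 75% came from activated cells.

If labeling is too sparse, try a slow 10 to 20 microliter injection into the TA through a fine needle, with vehicle in the opposite leg, and score away from the track. If vehicle alone raises MyoD, blame the needle and drop that route. Failing that, keep the injury but use a doxycycline-inducible hairpin, waiting six to eight weeks and confirming baseline MyoD before inducing. A floxed allele with your CreERT2 would also work, if one exists. Simply harvesting later after injury with the current hairpin would test return to quiescence, which is a different question.

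Keep the three cohorts, as they are still useful data on knockdown during regeneration.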